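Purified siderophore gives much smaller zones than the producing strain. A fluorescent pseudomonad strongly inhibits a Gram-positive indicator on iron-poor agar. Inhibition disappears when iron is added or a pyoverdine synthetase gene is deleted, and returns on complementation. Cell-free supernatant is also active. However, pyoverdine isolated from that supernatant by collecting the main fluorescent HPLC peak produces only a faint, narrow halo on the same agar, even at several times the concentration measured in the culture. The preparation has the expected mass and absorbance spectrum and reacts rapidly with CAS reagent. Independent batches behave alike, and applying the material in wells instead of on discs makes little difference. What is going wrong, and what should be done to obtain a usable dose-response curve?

Most likely, pyoverdine is not the main inhibitor, and the active compound was discarded during purification. Iron represses many products, and deleting the synthetase can also affect other metabolites, so the genetics does not prove that the main fluorescent peak is responsible. The likeliest candidate is a minor or non-fluorescent product that depends on the pathway. Alternatively, pyoverdine may need a partner. Iron loading or degradation is unlikely given the mass, spectrum and CAS reaction, and the active supernatant argues against a need for continuous production.

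Repeat the purification following activity. Collect the whole HPLC run, keeping all flow-throughs and washes, remove the solvent, and assay everything at equal culture equivalents beside the starting supernatant and a solvent blank. Also test the recombined fractions and mutant supernatant spiked with pyoverdine.

A single active fraction locates the inhibitor, which you can characterise by LC-MS against the mutant. Activity only in mixtures indicates synergy, so omit fractions in turn to find the partner. If the pool is inactive, find the step that loses activity and try neutral pH, gentler drying or another resin.

Build the curve from twofold dilutions of the active material in iron-poor broth, with and without added iron, and fit an IC50. Meanwhile, concentrated supernatant will give a usable curve in culture equivalents.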